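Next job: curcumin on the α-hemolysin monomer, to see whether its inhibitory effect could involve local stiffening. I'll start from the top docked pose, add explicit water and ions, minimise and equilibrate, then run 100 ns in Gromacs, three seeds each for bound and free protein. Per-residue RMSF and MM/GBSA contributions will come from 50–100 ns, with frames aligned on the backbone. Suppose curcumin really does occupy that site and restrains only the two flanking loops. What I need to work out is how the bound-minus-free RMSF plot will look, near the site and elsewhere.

Your signal starts as contacts between curcumin and the two loops, so the first place to lose it is the ligand leaving its docked pose. Departure in one seed would dilute the mean difference by roughly a third. Given that the site is real, a reasonable pose should usually persist for 100 ns, and ligand contacts over time will confirm that.

The restrained motion then enters the trajectory alongside any continuing relaxation, which RMSF also counts as fluctuation. To hide the signal, drift would have to be comparable to the loop restraint and differ between bound and free runs. Equilibration and discarding 50 ns should remove most local relaxation, while three seeds will expose an isolated excursion. Slower motion may remain in the amino terminus and prestem, especially if your monomer was extracted from the heptamer, but that should mainly add scatter in those regions. Comparing 50–75 with 75–100 ns will show whether it reaches your loops.

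Finally, alignment removes overall translation and rotation, and can redistribute a little loop motion to other residues. Two short loops are a small part of a roughly 290-residue protein, so this leakage should be much smaller than the local change. Refitting on the stable β-sandwich is an easy check if the termini swing widely.

You should see two negative troughs at the flanking loops, deepest at the restrained residues that were most mobile in the free protein and tapering towards their anchors. A depth of a few tenths of an ångström to about 1 Å is a rough guide. Elsewhere, the plot should hover around zero, with noisier excursions of either sign in mobile regions that do not repeat across seeds. Favourable MM/GBSA contributions should cluster at the contact residues, though they need not track trough depth. That pattern would support local stiffening without establishing that it causes inhibition.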